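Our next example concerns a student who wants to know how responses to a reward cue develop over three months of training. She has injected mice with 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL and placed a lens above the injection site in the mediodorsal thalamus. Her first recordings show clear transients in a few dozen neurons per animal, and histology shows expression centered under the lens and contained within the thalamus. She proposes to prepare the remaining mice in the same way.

The detail an experienced imager looks for here is the injection site. Put that same virus, at that dose, into dentate granule cells, which gate excitation entering the hippocampus, and the mice may develop generalized seizures around the second month. For long experiments there, we give up some sensitivity and choose GCaMP6f at the lowest workable dose.

Her virus is in the thalamus, and it leaves granule cells unlabeled. That reason for changing indicators therefore does not apply. She should prepare the remaining mice as proposed and compare cue responses across training in the ordinary way.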